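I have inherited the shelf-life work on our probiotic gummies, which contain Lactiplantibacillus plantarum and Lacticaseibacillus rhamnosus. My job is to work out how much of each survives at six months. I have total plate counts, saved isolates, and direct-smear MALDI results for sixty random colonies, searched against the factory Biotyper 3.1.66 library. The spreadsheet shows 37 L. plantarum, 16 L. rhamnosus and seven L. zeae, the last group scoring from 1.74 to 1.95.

Every L. zeae score falls between 1.7 and 2.0, on direct smears with the stock library. That makes those seven probably L. rhamnosus. If I drop them as poor identifications, I could understate its survivors by nearly a third.

Could they be stray L. casei? It is the closer relative and has just one reference spectrum against thirteen for L. rhamnosus. But thirteen entries don't guarantee that our strain matches any of them best, so L. rhamnosus gets tested first.

I'll look over the ranked hits, respot with 70% formic acid, and use L. rhamnosus primers known to exclude L. zeae and L. casei. I need those two and L. paracasei as negative controls, plus known L. rhamnosus as the positive. Positives get a second, independent assay. Negatives with amplifiable DNA go to L. casei and L. paracasei PCR, then genome sequencing if necessary.

Support for this pattern is narrow, so the spreadsheet stays unchanged until I have confirmation. Then I'll multiply each corrected colony fraction by the total count.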